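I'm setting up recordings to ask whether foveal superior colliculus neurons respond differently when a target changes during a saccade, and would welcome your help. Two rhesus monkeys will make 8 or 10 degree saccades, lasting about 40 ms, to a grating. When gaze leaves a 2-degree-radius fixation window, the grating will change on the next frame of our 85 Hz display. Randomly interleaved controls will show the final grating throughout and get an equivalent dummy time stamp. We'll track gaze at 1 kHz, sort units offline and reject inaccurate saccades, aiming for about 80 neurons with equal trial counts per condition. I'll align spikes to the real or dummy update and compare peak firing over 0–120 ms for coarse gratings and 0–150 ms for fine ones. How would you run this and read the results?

Let's draw the timeline first. Gaze leaves the window roughly 12–15 ms into the saccade, and the next frame starts within 12 ms. That leaves roughly 15–30 ms before landing, less a few for scanout.

Stimulus-locked averaging was developed for flashes shown to a stationary eye, and it relies on the time stamp tracking the arrival of input. Here the effective onset is closer to landing, so could update alignment distort our peaks? Frame timing contributes a standard deviation of about 3.4 ms, and saccade variation might bring that to roughly 5 ms. This slightly blunts a burst lasting tens of milliseconds, but to create a difference it must blunt one condition more. Our dummy stamps follow the same rule, and the change comes too late for visual feedback to alter that saccade, so the smearing should match.

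The comparison also relies on both conditions delivering the same foveal image. Could neurons see the old grating after landing? That would take an additional display delay of roughly a frame or more, which is unlikely on a low-latency research display and easily verified with a photodiode. Any earlier glimpse would be brief and at high retinal speed.

So we can run this as planned. We map the fields to confirm that they exclude the peripheral target, stamp controls at the equivalent frame, and compare within neuron for the same final grating and target position, using identical smoothing. Peaks roughly 50–90 ms after landing should fit the 120 ms window, and 150 ms accommodates slower responses to fine gratings. We then summarise the paired differences for each monkey. Higher peaks on change trials would mean that foveal responses are sensitive to a mismatch with the presaccadic target, consistent with prediction without proving that mechanism. Similar peaks with a narrow interval would indicate little effect on peak firing. Realigning to landing should give essentially the same answer.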